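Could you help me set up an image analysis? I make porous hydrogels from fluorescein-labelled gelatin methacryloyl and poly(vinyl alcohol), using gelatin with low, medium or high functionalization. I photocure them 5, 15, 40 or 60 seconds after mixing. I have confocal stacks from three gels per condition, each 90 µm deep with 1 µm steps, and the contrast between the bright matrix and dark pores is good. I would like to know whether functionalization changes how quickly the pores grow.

Start by scrolling through every condition, especially the 40 and 60 second gels, and looking for bright droplets within the pores. Coarsening can strand gelatin there, possibly at only one functionalization level, which would then appear to grow more slowly. Distance maps and local thickness both stop at any matrix voxel. An 80 µm spherical pore with a central 4 µm droplet has a largest inscribed diameter of only (80 − 4)/2 = 38 µm. A better classifier would still, correctly, call that droplet gelatin.

If all the pores are clear, you can measure them directly. Otherwise, I would proceed as follows.

Correct the signal loss along z and segment, setting that mask aside for phase fractions. Run 3D connected-component labelling on the gelatin and select the pieces with pore on all sides. Inspect pieces at the image borders yourself. Please avoid 2D hole filling, which would erase real struts seen end-on.

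Next comes the essential change. Make a second mask in which the confirmed islands become pore, and log their volume fraction. Run the same calibrated measurement on both masks for all twelve conditions. I suggest mean local thickness, described as a volume-weighted mean diameter.

I cannot point to solid validation of this filling, so draw wall-to-wall diameters yourself, straight through any droplets. Do that in clear stacks too, to learn how much your hand and the software normally disagree. Wherever droplets cannot be split from walls, use your manual figures and flag them.

Your 90 µm depth may also be insufficient, as pores can approach 100 µm within half a minute. If they outgrow it, acquire deeper stacks or switch the whole series to in-plane widths.

Then graph size against curing delay for each gelatin, before and after correction. Only gaps that survive correction are candidates for a real effect on growth.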